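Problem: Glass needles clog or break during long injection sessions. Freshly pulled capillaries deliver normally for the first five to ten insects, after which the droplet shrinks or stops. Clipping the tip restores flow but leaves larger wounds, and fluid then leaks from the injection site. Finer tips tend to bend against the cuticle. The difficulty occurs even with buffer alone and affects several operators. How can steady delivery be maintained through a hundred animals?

The likeliest cause is hemolymph and tissue entering the tip, then clotting or drying there. Use bevelled needles and prevent backflow.

1. Bevel tips at about 25 to 30 degrees, or break them obliquely with forceps. Start at 10 to 20 µm across for flies and mosquitoes, wider for large larvae. Pull a short taper from thick-walled glass to resist bending.
2. Set a slight positive balance pressure, just below that which makes the tip weep. With an oil-filled displacement injector, remove all bubbles and check the seals.
3. Rinse the tip in sterile water and expel a droplet every one to three insects. Park it in buffer during pauses.
4. Enter shallowly through soft membrane with the insect supported, and wait two or three seconds before withdrawing along the same line.
5. Filter buffer at 0.22 µm to exclude particles.

To confirm the cause, dispense thirty droplets into mineral oil without touching an insect. Steady delivery implicates fouling from the animals, whereas shrinking droplets suggest particles, air or a leaking holder.

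Prepare five or six needles per hundred animals, check droplet diameter in oil every ten injections, and replace blocked needles, since clipping enlarges wounds and can change the dose. If tips still bend, try aluminosilicate glass, or quartz if you have a laser puller.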